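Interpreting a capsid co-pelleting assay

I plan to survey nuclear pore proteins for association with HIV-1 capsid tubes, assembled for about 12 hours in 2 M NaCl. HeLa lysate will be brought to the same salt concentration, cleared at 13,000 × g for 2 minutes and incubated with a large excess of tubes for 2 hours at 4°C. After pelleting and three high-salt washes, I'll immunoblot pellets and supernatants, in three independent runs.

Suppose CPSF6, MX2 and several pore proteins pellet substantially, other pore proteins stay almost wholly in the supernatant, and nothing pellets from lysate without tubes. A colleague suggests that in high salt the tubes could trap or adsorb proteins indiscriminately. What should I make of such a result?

The obvious reading is that a subset of pore proteins associates with assembled capsid. CPSF6 and MX2 are known capsid binders, so their recovery indicates that the tubes present a recognisable surface. The empty pellet from lysate alone shows that the proteins are not simply precipitating in 2 M NaCl.

That control cannot address your colleague's suggestion, because trapping and adsorption would both require tubes. If either dominated, however, you would expect proteins to come down broadly, with similar fractions of each in the pellet. Instead, several pore proteins remain almost wholly in the supernatant, despite meeting the same tubes in the same lysate. These are your internal negative controls, and with tubes in large excess, competition for space is an unlikely reason for their exclusion. Liquid caught in the pellet would also hold only a small share of the input, and three washes would remove nearly all of that. It could not account for substantial recovery of selected proteins.

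The straightforward reading therefore holds. If the pattern repeats across your three runs, report the fraction of each protein pelleted, with binders and non-binders side by side. As with any pull-down from lysate, association may be direct or through a partner, but you can conclude that these pore proteins associate selectively with capsid tubes under your conditions.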